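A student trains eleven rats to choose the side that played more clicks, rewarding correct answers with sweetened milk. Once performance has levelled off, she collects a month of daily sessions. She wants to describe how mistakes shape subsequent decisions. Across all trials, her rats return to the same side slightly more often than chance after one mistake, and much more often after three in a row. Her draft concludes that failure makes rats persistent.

**What else could produce this pattern?**

The rats may sometimes ignore the clicks and stay on one side. Long error runs come disproportionately from those episodes, so repetition grows with run length. Positive error weights that stay level over about seven lags would be another clue. Because skilled rats otherwise err rarely, these episodes can outweigh real switching.

**What should her primary analysis be?**

She should infer engagement with a GLM-HMM, a hidden Markov model of logistic choice rules, using click difference and bias as inputs. After comparing one to four states on held-out sessions, she selects trials with over 0.8 probability of a steep, accurate state. She then regresses those choices on clicks, session bias, and past rewarded and unrewarded choices from the original sequence, reporting disengaged and pooled fits alongside.

**If the engaged error weights are negative, has she demonstrated switching?**

She has not yet, because excluding repetitive runs can push weights negative, and the reversal has little evidence across tasks. She must compare them with weights from simulated rats that change state without history effects, put through the same procedure.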